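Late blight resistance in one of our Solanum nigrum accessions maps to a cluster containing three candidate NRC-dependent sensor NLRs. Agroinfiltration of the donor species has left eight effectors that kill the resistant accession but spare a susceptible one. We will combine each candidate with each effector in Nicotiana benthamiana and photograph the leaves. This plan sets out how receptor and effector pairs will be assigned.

**The host background will be decided first.** Each candidate will be expressed alone in wild-type and nrc2/3/4 plants. Transferred sensors can trigger the host's NRCs without effectors, falsely matching all eight. The frequency of this is unknown, so each candidate gets its own pilot. Quiet, functional candidates can stay in wild type.

**Candidates that kill only wild type will receive replacement helpers.** We will not rely on weaker promoters, which may leave the death intact. In knockout leaves, we will test 35S-driven S. nigrum NRCs with and without the candidate. A helper qualifies only if both treatments stay healthy and it supports a known compatible pair.

**Their test spots will contain three constructs.** Candidate, qualified helper and one effector will enter knockout leaves together at a starting OD600 of 0.2, with scoring on day three.

**Assignment will depend on controls.** The full mixture and the known pair plus helper must die. Candidate plus helper must survive, as must effector plus helper with an unrelated sensor. Resistance will be claimed only after infection tests on stable transformants.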